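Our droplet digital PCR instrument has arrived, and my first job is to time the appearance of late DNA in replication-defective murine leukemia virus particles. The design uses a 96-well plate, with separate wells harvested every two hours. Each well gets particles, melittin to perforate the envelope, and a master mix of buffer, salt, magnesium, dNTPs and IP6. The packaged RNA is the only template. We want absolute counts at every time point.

Droplets can only count what the wells have made, and this master mix will make very little long DNA. I could easily mistake that for slow kinetics. Permeabilized particles of this virus need ribonucleotides at millimolar levels, whichever instrument reads the result.

So every well gets 6.7 mM ATP from a neutralized stock. The same amount of CTP would do. I can't economize with a token dose, and I can't swap in GTP or UTP, because they keep cores intact without supporting full synthesis. More IP6 has the same shortcoming, so it stays at 40 µM. I'll hold MgCl₂ at 3.3 mM, since the reaction works with nucleotide in excess.

My order of work is to treat with DNase, inactivate it, add the mix, incubate at 37 °C, and column-purify each harvest before making droplets. At 10 hours I'll also collect wells lacking ATP and wells lacking dNTPs. The latter reveal background DNA. The former test whether the dependence, known from just one buffer system, holds on my plate.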